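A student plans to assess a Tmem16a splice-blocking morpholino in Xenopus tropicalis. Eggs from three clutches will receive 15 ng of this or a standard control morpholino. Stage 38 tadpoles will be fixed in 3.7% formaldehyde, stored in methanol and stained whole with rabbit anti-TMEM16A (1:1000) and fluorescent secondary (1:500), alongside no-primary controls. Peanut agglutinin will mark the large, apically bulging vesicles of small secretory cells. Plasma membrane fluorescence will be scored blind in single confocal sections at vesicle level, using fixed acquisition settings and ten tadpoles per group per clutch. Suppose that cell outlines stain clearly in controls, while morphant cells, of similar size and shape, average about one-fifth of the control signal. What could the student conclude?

My first question is whether a single section could miss the protein. These cells bulge apically, so Tmem16a might lie above or below the chosen plane. But the controls show clear outlines at vesicle level, peanut agglutinin locates that level independently of the antibody, and the morphant cells have similar size and shape. To produce a fivefold drop, most of the protein would have to shift out of the plane specifically in morphants, across three clutches. Ordinary focusing errors would add scatter to both groups, so I find that explanation unlikely.

Next I ask whether the fluorescence really represents Tmem16a. No-primary controls only exclude autofluorescence and secondary antibody binding. However, losing most of the signal with a morpholino directed at the transcript is itself good evidence of specificity, since the two reagents recognise their targets in unrelated ways. An off-target effect would have to remove most of the antigen while leaving recognisable, normally shaped secretory cells. That is possible, but much less likely than the intended knockdown.

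I think the student could conclude that Tmem16a is present at the plasma membrane of small secretory cells, within confocal resolution, and that the morpholino substantially depletes it at stage 38, reducing staining at that level by about 80%. The remaining fifth could be residual protein or background, so this is not an exact measure of total protein loss. RT-PCR would confirm the expected splicing change, while effects on channel activity or secretion would need their own measurements.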